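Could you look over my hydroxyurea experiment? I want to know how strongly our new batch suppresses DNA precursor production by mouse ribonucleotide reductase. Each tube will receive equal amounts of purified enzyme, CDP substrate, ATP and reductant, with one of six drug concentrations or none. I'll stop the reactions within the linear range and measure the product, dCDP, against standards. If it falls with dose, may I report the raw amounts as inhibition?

Yes, you may. Raw amounts become hard to interpret when they come from cultures that a drug has damaged or altered. Hydroxyurea-treated *Sulfolobus solfataricus*, for instance, loses viability and nucleotides, yet three DNA precursors rise relative to the RNA precursors, or NTPs. Cellular responses differ from lab to lab, so anyone extracting cultures should check NTPs per intact cell before choosing to divide by them.

Your tubes contain a fixed amount of purified enzyme. There are no cells to die, be miscounted or change their NTP pools, and no DNA synthesis to consume the product. Less dCDP therefore means less activity.

1. Convert each dCDP peak to an amount using your standards.
2. Divide by reaction time and enzyme mass to get specific activity.
3. Calculate percent inhibition as 100 × (1 − treated activity/untreated activity).
4. Plot this against the logarithm of drug concentration and fit the curve.

Run the series as designed, and report the concentration that halves activity under your assay conditions.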